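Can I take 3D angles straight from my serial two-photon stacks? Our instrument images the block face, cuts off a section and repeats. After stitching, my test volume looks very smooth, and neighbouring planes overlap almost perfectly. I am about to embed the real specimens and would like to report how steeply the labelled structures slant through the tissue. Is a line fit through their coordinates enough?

Best answer: No. Tiny shifts between planes can accumulate to a few hundred microns, mostly in one direction, and neither line fitting nor tissue registration separates that from anatomy.

Embed fluorescent spheres around the specimen, about 90 μm wide for 15 μm sections, aiming for a few hundred per plane. Slices through one sphere should share a centre, so any displacement measures the difference between two planes' offsets. Match beads across planes and solve for all offsets together by least squares, weighting by inverse variance and fixing one plane at zero. Subtract those offsets, then fit your lines.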